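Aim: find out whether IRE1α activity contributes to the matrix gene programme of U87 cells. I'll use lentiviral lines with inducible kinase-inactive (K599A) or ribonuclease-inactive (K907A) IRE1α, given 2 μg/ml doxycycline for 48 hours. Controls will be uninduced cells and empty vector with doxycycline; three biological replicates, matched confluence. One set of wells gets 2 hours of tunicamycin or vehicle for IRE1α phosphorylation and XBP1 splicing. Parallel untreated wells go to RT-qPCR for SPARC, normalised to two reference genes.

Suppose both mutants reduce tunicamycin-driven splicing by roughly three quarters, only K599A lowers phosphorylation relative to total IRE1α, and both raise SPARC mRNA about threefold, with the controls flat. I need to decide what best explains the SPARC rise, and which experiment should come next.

Both mutants impair RNase output, while K907A preserves phosphorylation, so the shared SPARC rise tracks loss of RNase activity.

If that conclusion proved wrong despite clean controls, the likeliest blind spot would be protein load. Neither uninduced nor empty-vector cells overproduce an ER membrane protein, which might activate PERK or ATF6. However, both mutations are cytosolic substitutions that leave the luminal domain intact, and ER stress generally tends to lower matrix transcripts. Substantial stress driving a threefold rise is therefore unlikely, and BiP and CHOP can be checked in the same cDNA.

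A second gap is that inhibition is verified under tunicamycin, whereas SPARC is measured at rest. This requires only some basal IRE1α activity, which is reasonable in secretory tumour cells and can accumulate an effect over 48 hours.

The best explanation is that basal IRE1α RNase activity suppresses SPARC, most likely through regulated IRE1-dependent decay (RIDD), although an indirect XBP1 effect remains possible. The next experiment should measure SPARC mRNA half-life with and without induction, by metabolic labelling or an actinomycin D chase, alongside SPARC pre-mRNA and an XBP1 knockdown. RIDD predicts a longer half-life, unchanged pre-mRNA and no comparable rise from XBP1 loss. Cleavage in vitro would then test whether SPARC is a direct substrate.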